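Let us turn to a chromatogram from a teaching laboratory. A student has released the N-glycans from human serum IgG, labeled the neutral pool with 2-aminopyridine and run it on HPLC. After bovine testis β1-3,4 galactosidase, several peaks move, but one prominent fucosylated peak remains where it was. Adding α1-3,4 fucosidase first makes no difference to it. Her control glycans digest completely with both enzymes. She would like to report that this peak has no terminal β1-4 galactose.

She can go ahead and report it. You may be hesitating because you remember zebrafish eggs, where the same pattern would settle nothing. There, an antenna can finish with one galactose joined β1-4 to another. The bovine enzyme leaves that cap on, the cap protects the nearby fucose, and ordinary controls digest perfectly well without revealing either failure.

But look at what she put in the tube. Human serum IgG has thoroughly characterized glycans, and this cap is not among their features. Its terminal galactose sits on GlcNAc, which is exactly the arrangement her galactosidase control tests. Its fucose is attached α1-6 to the core, so we would expect an α1-3,4 fucosidase to leave it alone.

She should therefore finish in the normal way. She overlays the digest on the inactive-enzyme control, confirms that the galactosylated peaks have disappeared, and scores the stationary peak as lacking terminal galactose. That peak should grow as the others are trimmed into it. She has no reason to buy another enzyme or book NMR time.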